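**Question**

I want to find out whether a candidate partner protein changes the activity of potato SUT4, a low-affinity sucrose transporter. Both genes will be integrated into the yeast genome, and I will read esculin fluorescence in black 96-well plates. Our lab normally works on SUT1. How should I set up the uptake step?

**Best answer**

Plasmid loss is the usual worry with coexpression, but your genes will be integrated.

Look instead at the move to a weaker target. Conditions that reveal a strong signal can bury a small one entirely. Antibody staining that detects LRRK2 protein in human immune cells can leave normal mouse cells looking like knockouts, probably because they contain less. If your lab's SUT1 recipe buries SUT4, an inhibitory partner will seem to do nothing.

The customary 1 mM esculin can leave working SUT4 at empty-vector level, probably through low occupancy. Not every lab agrees, so first test SUT4 alone at 1 and 8 mM, at pH 5, with matched empty-vector cells. Use 8 mM if it separates them reproducibly. Bring in the partner only once 20 mM sucrose reduces that signal clearly more than glucose or sorbitol does.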